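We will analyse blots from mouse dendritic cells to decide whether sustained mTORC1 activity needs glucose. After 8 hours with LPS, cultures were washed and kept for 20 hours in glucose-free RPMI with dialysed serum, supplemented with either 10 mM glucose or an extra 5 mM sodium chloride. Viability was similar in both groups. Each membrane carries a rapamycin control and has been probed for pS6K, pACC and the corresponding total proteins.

The deprived cultures received only salt in place of glucose. Withdrawal experiments can mislead when galactose is the replacement, because the cells then respire enough to hold AMPK off and keep mTORC1 working. Sodium chloride merely balances osmolarity, so the ordinary comparison answers our question.

We will divide each phosphoprotein signal by its total protein and compare the two media within each cell preparation, using rapamycin as the floor for pS6K. Reduced pS6K will be read as glucose dependence, with increased pACC supporting energy stress. No additional cultures are needed.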